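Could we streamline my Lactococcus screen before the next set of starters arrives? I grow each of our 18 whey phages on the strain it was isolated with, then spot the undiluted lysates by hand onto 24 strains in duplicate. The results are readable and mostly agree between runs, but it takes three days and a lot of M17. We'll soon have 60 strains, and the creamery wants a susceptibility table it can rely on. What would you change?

I'd put the phages in a 96-well plate, spot them with a multichannel pipette and spend some of the time saved on dilutions. Undiluted lysate can clear a lawn through lysin, bacteriocins or lysis from without, so even reproducible spots can overstate susceptibility.

Stop growing the phages for every run. Make one batch of each on its usual host, filter at 0.45 µm, titre and refrigerate, with backups in 15% glycerol at −80 °C. Most keep for months, and 10 mL covers many screens.

Adjust each to about 10^8, 10^6 and 10^4 PFU/mL. All 54 spots, at 3 to 5 µL each, fit on one 120 mm square plate with a buffer control. Use your usual M17 with 10 mM CaCl2, overlaid with about 8 mL of soft agar containing 250 µL of overnight culture, and dry the surface well so the spots stay separate. Incubate overnight at 30 °C and photograph. That makes 60 plates per run, plus the isolation hosts as controls, with results the next morning. Replace same-day duplicates with a second run from fresh cultures, which tests reliability better.

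Report a strain as susceptible when you see individual plaques, uncertain when only concentrated spots clear, and no infection detected when nothing shows. Give uncertain or conflicting pairs a full dilution series, and calculate efficiency of plating against the isolation host. Try the layout on your current 24 strains first.

List each stock's propagation host in the table. A starter that resists one stock may be susceptible to the same phage grown on another strain, for example because that strain's DNA methylation protects the phage from restriction. Before recommending a shortlist, regrow the phages on a second susceptible strain where possible, ideally one used in the creamery, and spot both stocks on the shortlisted starters at equal titre.

If you have a plate reader, 200 µL broth cultures with and without phage use less medium, although partial inhibition still needs a plaque assay. Pooling phages only pays if most strains resist nearly all of them.

For strains the creamery plans to use, confirm acidification in milk with and without the pooled phages, following their temperature profile. Include recent filtered whey too, since the factory's phages may have changed since you collected your 18.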